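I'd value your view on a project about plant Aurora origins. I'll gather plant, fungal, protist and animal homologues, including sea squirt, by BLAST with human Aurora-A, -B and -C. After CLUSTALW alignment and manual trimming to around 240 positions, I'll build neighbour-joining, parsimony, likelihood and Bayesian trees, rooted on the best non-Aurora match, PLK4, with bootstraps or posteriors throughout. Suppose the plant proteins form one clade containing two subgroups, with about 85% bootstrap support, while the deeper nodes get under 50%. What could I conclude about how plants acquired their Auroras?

The useful signal is the plant clade, since 85% is reasonably good support from only 240 positions, particularly if the four methods agree. I do wonder about PLK4, because a distant outgroup can attract long branches and put the root in the wrong place. For that to change your interpretation, though, the true root would have to lie among the plant sequences, or PLK4 would have to be creating their grouping. Neither is likely when the plants hold together against a broad sample of fungi, protists and animals. A misplaced root would mainly shuffle the deep branches, and at under 50% you won't be interpreting those anyway.

Next come the two subgroups. If each contains genes from the same range of species, they reflect a duplication before those species diverged. Had plants inherited separate counterparts of Aurora-A and Aurora-B, you would expect each subgroup to join its animal counterpart.

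So your plant Auroras most likely descend from one ancestral gene that duplicated within the plant lineage, independently of the vertebrate duplications. Their closest non-plant relatives remain unresolved.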